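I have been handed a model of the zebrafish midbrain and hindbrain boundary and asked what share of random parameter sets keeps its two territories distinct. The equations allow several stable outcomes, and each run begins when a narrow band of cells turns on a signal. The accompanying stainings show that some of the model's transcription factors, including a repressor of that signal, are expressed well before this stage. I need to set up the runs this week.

Most people would seed the signaling band and zero the rest. If I do that, the signal gets a head start on a repressor that the fish already has. Feedback could make the resulting spread permanent, and I would reject parameters that can maintain the boundary perfectly well.

So my loop needs an extra step for every draw. I will take the equations for the early factors in one cell, turn off the later inputs, set the derivatives to zero, and use a root finder. Integration could leave me partway through an oscillation. I will try several guesses, and if they give different roots, I will need the stainings to choose among them. The solved levels go wherever those factors are seen. Then I seed the band, leaving anything not yet expressed at zero.

Steady state only approximates a young embryo, and this start makes the task easier. The difference could be severalfold, but I do not know that for this network. I will run the same draws both ways and report both fractions.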